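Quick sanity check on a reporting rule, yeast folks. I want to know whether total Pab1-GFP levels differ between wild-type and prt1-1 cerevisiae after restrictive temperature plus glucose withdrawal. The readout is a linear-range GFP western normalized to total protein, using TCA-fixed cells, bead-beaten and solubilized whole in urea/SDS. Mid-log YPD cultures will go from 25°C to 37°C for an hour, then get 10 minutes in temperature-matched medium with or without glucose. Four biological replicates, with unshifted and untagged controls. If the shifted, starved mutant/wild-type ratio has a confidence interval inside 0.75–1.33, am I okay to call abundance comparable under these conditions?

Heat, glucose withdrawal and impaired initiation in prt1-1 can all change how Pab1 partitions between soluble and condensed states. In a cleared native lysate, that could masquerade as an abundance difference because condensed material might be lost in the pellet. Here the cells are fixed in TCA, broken with beads and solubilized whole in urea/SDS, so both pools should reach the gel. Rapid acid fixation also limits proteolysis and recovery from starvation during harvest.

The measurement is suited to a ratio. Detection in the linear range prevents saturation from compressing a real difference, the untagged strain identifies nonspecific signal, and total protein normalization avoids relying on one housekeeping protein during translational arrest. The result expresses Pab1-GFP as a share of cellular protein, which is an ordinary meaning of abundance. Temperature-matched medium prevents an unintended return toward permissive conditions, while the unshifted and glucose-fed samples give context for any difference.

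Ten minutes of starvation is short relative to the turnover of a stable protein, so little change may occur in that interval. That would matter for a claim about synthesis or degradation rates, but the proposed statement concerns only the amount present at the endpoint. Similarly, possible effects of the tag do not undermine a comparison explicitly about Pab1-GFP in both strains.

Statistically, requiring the entire confidence interval to lie within preset bounds is a proper equivalence criterion. The limits of 0.75 and 1.33 are essentially reciprocal, so they treat increases and decreases evenly on the log scale appropriate to ratios. Four biological replicates might produce an interval too wide to qualify, but the rule would then withhold the claim rather than mistake noise for similarity.

The rule can stand as written. If the interval falls inside those limits, it is justified to report total Pab1-GFP abundance as comparable between the shifted, starved strains, within the stated margin of 0.75 to 1.33.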